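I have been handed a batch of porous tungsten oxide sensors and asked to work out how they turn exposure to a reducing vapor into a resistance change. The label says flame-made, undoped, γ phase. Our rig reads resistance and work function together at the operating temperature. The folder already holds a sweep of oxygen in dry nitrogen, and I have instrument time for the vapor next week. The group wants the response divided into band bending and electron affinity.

My instinct is to treat the oxygen sweep as pure band bending, but dryness doesn't guarantee that. On this material, resistance against work function can double back. Molecularly adsorbed oxygen might move φ through dipoles without moving R to match. The evidence is thin, so I need to look at our own films.

I'll plot each signal against oxygen. I need both to rise reversibly, and I need ln R to be linear in φ. Failing that, I'll show the sweep unfitted, since a forced line would give affinity shifts whose very sign depends on which points I picked.

Next week's run may matter more, because it can be log-linear even if the sweep fails. I'll hold oxygen constant in dry air, dose from below 1 ppm to tens of ppm, and fit ln(R/R_air) = Δφ/(mkT). That slope would then be my guide, with m near one consistent with depletion-controlled transport.

A proportional dipole term could still hide inside m. Without a validated reference and an unchanged bulk, I can only offer Δχ = Δφ − m_ref·kT·ln(R/R_air) as a range over plausible m_ref values.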